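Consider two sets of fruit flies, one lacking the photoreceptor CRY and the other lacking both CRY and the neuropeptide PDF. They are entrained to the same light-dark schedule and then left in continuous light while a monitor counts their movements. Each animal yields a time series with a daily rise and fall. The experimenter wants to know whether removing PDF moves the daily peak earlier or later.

Start with what determines an observed peak. After n cycles, its time is roughly P = A + n(τ − 24) + L(I), where A is the starting phase, τ is the period, and L(I) collects the effects of light at intensity I, still sensed through the visual system.

Subtracting control from mutant gives ΔP = ΔA + nΔτ + ΔL(I). Sharing an incubator would cancel the last term only if both genotypes responded alike. In fact, L is nearly flat in cry flies but varies by many hours in double mutants, for unsettled reasons. That is enough to reverse the sign of ΔP, and adding flies at one intensity cannot reveal it.

It follows that I must be varied, using about 30, 300 and 1,000 lux. It also follows that n should be small, since drift accumulates and mutant rhythms fade. Take each fly's fitted cosine peak on day two, form circular means, and wrap each difference as ((ΔP + 12) mod 24) − 12. Bootstrap flies to compare intensities, report periods, and repeat. Only a sign that holds at every level supports a general advance or delay.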